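A kinase inhibitor, left on for the first day, can make primary blood vessel cells express several times more protein from a plasmid. From my reading, the cells probably sense incoming DNA and defend themselves by suppressing it, which would explain why simply adding more DNA is unreliable.

I also read about Candida mutants unable to make trehalose. They die during ordinary saline dilution, probably from osmotic shock, so colony counts make them seem worse at surviving than they are. Both times, an unremarkable preparatory step depresses the very ability under study.

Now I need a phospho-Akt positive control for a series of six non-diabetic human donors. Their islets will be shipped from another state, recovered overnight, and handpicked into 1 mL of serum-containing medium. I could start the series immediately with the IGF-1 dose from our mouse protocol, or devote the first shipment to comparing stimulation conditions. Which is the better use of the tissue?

I too will be judging cells shortly after putting them through something harsh, when their reaction to it can obscure their real capacity. Isolation and shipment line up with DNA delivery and dilution, and phospho-Akt with expression and colonies. Starting immediately risks six flat controls and no way to interpret the other lanes. I can't replace the journey as I could a diluent, so the blood vessel approach of quieting the reaction seems more useful.

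I'll take the pilot. Human islets can arrive resistant to insulin and IGF-1 despite healthy donors, partly because chronic mTOR/S6K1 activity feeds back on IRS proteins. Handling is only a possible trigger, and labs get differing results, so I need my own evidence. I'll give 150 islets per condition vehicle, 100 ng/mL IGF-1, MSDC-0160 to damp mTOR, or both, for 90 minutes at 37°C. If ligand alone fails, I'll adopt the lowest of 10, 20 and 50 µM that restores Thr308 and Ser473 with IGF-1, keeping a ligand-only lane for every donor.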